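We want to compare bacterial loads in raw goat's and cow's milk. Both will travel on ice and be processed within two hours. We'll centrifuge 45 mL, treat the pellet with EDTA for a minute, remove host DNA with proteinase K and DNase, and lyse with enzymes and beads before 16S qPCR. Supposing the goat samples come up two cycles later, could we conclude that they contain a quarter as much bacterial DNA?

Most reviewers would ask about growth in transit, but two hours on ice leaves little opportunity for that.

My concern is that you compact two different materials and only then try to disperse what came down with the cells. A short treatment may not fully reverse packing, and what it leaves behind can depend on the starting material. An identical protocol can therefore penalise two kinds of sample unequally.

Untreated cow's milk gives a clotted casein pellet. In a workflow like yours, briefly treating it with EDTA gives Ct values about 1.6–2 cycles higher than treating the milk before spinning, probably because leftover casein hampers proteinase K. Goat's milk is also rich in casein, so I suspect it will read low too, but its casein composition differs and I can't tell you by how much. A larger penalty in goat's milk would exaggerate your gap, and a smaller one would hide part of it. You couldn't yet claim a quarter.

For the cow samples, put the EDTA in before centrifuging: 3 mL of 0.5 M stock (pH 8.0) and 2 mL TE per 45 mL milk, followed by 20 minutes at 13,000 × g and 4 °C. For the goat samples, first run both orders on replicate aliquots of one milk, with blanks and with template dilutions to reveal inhibition. If the effect carries over, early addition should give an unclotted pellet and a lower Ct. In that case, run the entire species comparison with EDTA added before the spin.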